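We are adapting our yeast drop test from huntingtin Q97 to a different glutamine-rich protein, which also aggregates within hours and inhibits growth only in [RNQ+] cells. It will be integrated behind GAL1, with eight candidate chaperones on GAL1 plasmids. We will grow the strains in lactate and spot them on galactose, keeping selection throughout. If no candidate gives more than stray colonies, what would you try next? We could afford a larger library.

Plasmid loss is the familiar explanation for patchy spots, but continuous selection makes it a poor one here. I would look at the simultaneous onset of the stress and its supposed remedy. Wherever the stress does its work first, a remedy that needs longer can appear to save almost nothing.

Your aggregating protein may overwhelm cells before any chaperone has had much effect. You would then reject useful candidates, and a larger library would suffer the same bias.

With Q97, direct spotting can leave even co-induced Hsp104 with scattered colonies, whereas overnight preculture in galactose produces uniform rescue and controls remain inhibited. That probably reflects a gradual loss of Rnq1 seeds. Your protein's dependence on the prion makes something similar plausible, but the Q97 evidence is limited, and for your protein this is only a suspicion.

To check it, first count the stray colonies across independent transformants and compare them with empty vector. A recurring excess would suggest suppression. Then take fresh transformants of the eight candidates, Hsp104 and vector, and grow half of each culture overnight in selective 2% galactose while the other half stays in lactate. Equalize densities and spot tenfold dilutions on galactose and glucose. If timing is hiding rescue, some preinduced strains should grow evenly while the identically treated vector does not. You may need a different induction time for this protein. Retransform anything that responds, and verify that it still makes the aggregating protein, before ordering more candidates.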